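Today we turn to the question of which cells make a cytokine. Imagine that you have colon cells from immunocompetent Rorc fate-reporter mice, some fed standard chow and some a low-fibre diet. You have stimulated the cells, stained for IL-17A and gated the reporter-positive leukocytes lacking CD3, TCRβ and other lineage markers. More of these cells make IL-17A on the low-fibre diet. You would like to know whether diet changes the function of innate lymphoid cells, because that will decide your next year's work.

A quick reading could credit ILCs with cytokine that T cells made. The abundant αβ T cells share the reporter, and activation can pull CD3 and the receptor off their surface together. They may account for something like 40 to 80% of such a gate. A diet that merely changed their share could appear to change ILC function.

So stain fresh samples and add CD5, ideally on its own detector, because those T cells keep it. Within your live, single-cell gate, set the CD5 threshold from a fluorescence-minus-one control and the sample's T cells. Then measure IL-17A in the CD5-negative cells alone, and show the CD5 plot.

For abundance, multiply each mouse's apparent ILC frequency by (1 − f), where f is its CD5-positive fraction. That multiplication cannot repair the cytokine percentage, which needs regating. The evidence on how large f gets is slim, so measure it in every animal on both diets. Only if the difference survives among CD5-negative cells should you build a project on it.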